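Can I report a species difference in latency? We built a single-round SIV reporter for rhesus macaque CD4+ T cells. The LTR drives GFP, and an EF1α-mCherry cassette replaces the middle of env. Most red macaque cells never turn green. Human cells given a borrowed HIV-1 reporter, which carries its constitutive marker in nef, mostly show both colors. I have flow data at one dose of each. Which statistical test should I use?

Reporting a species difference now could credit macaque cells with silence that your vector created. Your cassette lies between the tat/rev coding exons, where it can deplete both proteins even though the exons are intact. Low Tat weakens LTR transcription, so cells look latent.

Move the cassette downstream of both second coding exons, checking their positions in your SIV annotation. Give up Nef and keep a separate env deletion. Preserve the splice sites, Rev response element, polypurine tract and 3′ LTR.

Then run several doses, because the latent fraction falls as inoculum rises. Plot double-positive cells divided by all marker-positive cells against total infection, and compare Deming fits where the ranges overlap. Even then, virus and host both differ in your comparison.

The evidence comes from a few HIV-1 reporters, and labs report mixed results, so test your own. Transfect each SIV design alongside its parent and measure spliced tat/rev relative to gag by RT-qPCR. Low RNA, together with rescue of infected cells by added Tat, points to the construct.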